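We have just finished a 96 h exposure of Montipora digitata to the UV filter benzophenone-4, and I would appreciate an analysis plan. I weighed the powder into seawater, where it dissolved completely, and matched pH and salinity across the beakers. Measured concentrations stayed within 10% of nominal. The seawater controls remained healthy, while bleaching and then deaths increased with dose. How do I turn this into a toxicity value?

Most people would start by fitting concentration–response curves against the seawater controls, and that is right here. Extra caution is needed when a chemical is delivered in dimethylformamide, which can make this coral eject digestive filaments while survival and colour stay normal. Your powder went straight into seawater, so there is no carrier stress to uncover.

Fit bleaching against concentration for the EC50, and fit a binomial model to deaths for the LC50. Your water analyses justify using nominal concentrations. Report both estimates with confidence intervals, and base your conclusion on the lower one.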